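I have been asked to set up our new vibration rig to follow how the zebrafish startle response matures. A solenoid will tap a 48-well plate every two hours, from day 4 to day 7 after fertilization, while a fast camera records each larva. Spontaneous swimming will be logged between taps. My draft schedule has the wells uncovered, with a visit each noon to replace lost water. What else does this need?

Those noon visits need rethinking. Over several days, larval behavior holds up less well in open, refilled wells than in sealed ones, and I could mistake a fade for maturation. Optical adhesive film works at these ages, but I have yet to see whether it helps on this rig. I'll run siblings side by side through day 7, some sealed and never refilled, the rest on my draft schedule, with spares because wells that trap bubbles must be discarded. If survival, final-day activity and day/night contrast are no worse under film, and enough wells remain, I'll seal.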